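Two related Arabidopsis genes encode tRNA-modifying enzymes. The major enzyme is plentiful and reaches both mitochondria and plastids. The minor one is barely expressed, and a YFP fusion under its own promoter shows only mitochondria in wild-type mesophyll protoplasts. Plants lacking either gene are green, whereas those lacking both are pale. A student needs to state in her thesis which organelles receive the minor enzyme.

Image the native-promoter fusion in the major enzyme's knockout alongside wild type, and add a UBIQUITIN10-driven fusion in wild type as a second test.

This design follows from what makes an organelle score as positive. The fusion must reach it and must accumulate above background. A blank plastid could mean that either requirement failed. Extra laser power may not separate those possibilities, since it also excites background fluorescence. Visibility can, however, change when an abundant, redundant paralog is removed. Keeping the construct fixed while changing the genotype therefore tests for a concealed pool most directly. Changing the promoter asks separately whether supply is limiting, but risks mistargeting, so that result is weaker alone.

Use matched settings, single optical sections, and thresholds from fusion-free cells of each genotype. Plastid signal under both changes supports dual targeting, although it establishes neither the wild-type amount nor a mechanism. The thesis should name the conditions behind each location. Support for this approach is still slim, so she should also consult wild-type plastid proteomics.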